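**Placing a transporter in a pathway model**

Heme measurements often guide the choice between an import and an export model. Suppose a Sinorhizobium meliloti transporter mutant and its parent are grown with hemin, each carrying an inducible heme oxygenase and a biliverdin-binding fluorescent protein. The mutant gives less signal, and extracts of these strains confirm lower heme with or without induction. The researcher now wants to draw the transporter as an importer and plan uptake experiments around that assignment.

Base the model on heme measured in strains that lack the sensor. Grow both genotypes with empty vector beside the induced and uninduced sensor strains, matching hemin, medium and harvest time. Chemically determine heme per biomass in replicate cultures, and use the empty-vector mutant-to-parent ratio as the deletion's effect.

Uninduced cultures cannot serve this purpose, since leaked oxygenase may consume heme and disturb each genotype differently. Their extracts merely confirm that altered state. Without the sensor, the mutant might accumulate heme, which would remove the stated reason for drawing an importer.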